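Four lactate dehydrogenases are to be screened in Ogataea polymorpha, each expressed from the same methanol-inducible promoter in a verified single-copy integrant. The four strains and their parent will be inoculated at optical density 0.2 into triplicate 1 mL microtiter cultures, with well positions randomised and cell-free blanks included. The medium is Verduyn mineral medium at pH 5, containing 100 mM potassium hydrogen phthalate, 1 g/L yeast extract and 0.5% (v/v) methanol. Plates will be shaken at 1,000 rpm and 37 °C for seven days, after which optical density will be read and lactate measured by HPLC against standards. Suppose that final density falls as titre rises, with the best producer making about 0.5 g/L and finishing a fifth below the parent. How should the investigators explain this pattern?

Let's follow the carbon. We start with about 4 g/L methanol, or 124 mM carbon, plus a little from yeast extract. Some evaporates, but randomised wells should lose broadly similar amounts. The rest becomes formaldehyde, which is either oxidised to carbon dioxide for energy or assimilated. Lactate dehydrogenase then draws off pyruvate and NADH that could have supported growth.

Is that drain large enough? Our 0.5 g/L lactate is 5.6 mM, or about 17 mM carbon, equivalent to 13% of the methanol supplied. At a rough yield of 0.4 g cells per gram of methanol, the parent makes about 1.6 g/L biomass. A fifth of that contains roughly 12 mM carbon. The missing biomass and the product are therefore of similar size.

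Next, lactate leaves the cell with a proton, so could acidification explain the loss? Phthalate at 100 mM buffers well at pH 5, absorbing roughly 50 mM acid per pH unit. Our lactate lowers the pH by about 0.1, whereas this acid-tolerant yeast would need a far larger fall to suffer. Ammonium uptake also releases protons, but the parent does at least as much of that. Undissociated lactic acid stays around 0.5 mM, too little for substantial weak-acid stress.

Finally, we measure what remains on day seven. Little lactate will be left inside such a small cell volume, but some could be consumed again once methanol runs out. Our titres are thus net values, which could blur the ranking of similar enzymes but would hardly create this trend.

We should explain the pattern as competition for a limited methanol supply: strains that divert more carbon and reducing power into lactate make less biomass. The best producer's output is enough to account for its 20% deficit, without invoking acidified medium or enzyme toxicity.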